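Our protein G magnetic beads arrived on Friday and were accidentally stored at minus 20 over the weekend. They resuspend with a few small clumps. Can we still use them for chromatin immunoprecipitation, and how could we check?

They may well still work, but test them before using precious chromatin. Freezing can aggregate or damage the beads, reducing capacity and raising background, which is why manufacturers advise against it. A few small clumps after one freeze do not necessarily mean the vial is lost.

1. Rotate the vial for 15 to 30 minutes at room temperature, then vortex briefly. Wash an aliquot in PBS with 0.02% Tween 20 and pipette it thoroughly. It should form an even suspension and clear on the magnet within a minute or two. If clumps remain, let them settle briefly and test the suspension above them.
2. For a quick binding check, rotate 25 µl of beads with about 2 µg of rabbit IgG for 30 minutes. Run equivalent amounts of the starting, unbound and eluted material on a Coomassie gel. Most of the IgG should be in the eluate.
3. The deciding test is a small ChIP alongside beads that were never frozen, borrowed if necessary. Split one chromatin batch, use a dependable antibody such as H3K4me3, and include an IgG control for each set of beads. Run qPCR at one positive and one negative locus.

I would use them if percent input at the positive locus is within about twofold of the good beads, with similar enrichment over the negative locus and no rise in IgG background. If you have no comparison beads, use your previous results with that antibody.

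Slightly low recovery with clean background can usually be offset with about 50% more beads. Higher background or persistent clumping is a reason to replace them, because aggregates trap chromatin and wash poorly. I would also use a fresh vial for irreplaceable samples or a weak transcription factor ChIP-seq, where failure costs far more than the beads.

Store them upright at 4°C, mark the vial as once frozen, and avoid switching vials within an experiment. It is worth emailing the supplier too, as they may have freeze-thaw data for your product.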